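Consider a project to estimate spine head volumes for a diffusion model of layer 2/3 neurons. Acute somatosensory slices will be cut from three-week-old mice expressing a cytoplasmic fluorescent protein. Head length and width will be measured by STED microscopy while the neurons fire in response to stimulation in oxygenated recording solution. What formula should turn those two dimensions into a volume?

Each image records the head's fluorescence blurred by the microscope's point spread function. After calibrating the pixels and allowing for that blur as usual, we have a length L and a width D. Treat the head as an ellipsoid whose depth equals its width. Its semiaxes are L/2, D/2 and D/2, giving V = (4π/3)(L/2)(D/2)² = πLD²/6.

Multiplying both dimensions by a common factor multiplies V by its cube. That matters in electron microscopy of acute mouse cortical slices, where chemical fixation and dehydration yield heads about four fifths as wide as high-pressure freezing does. Not all laboratories find the same gap, so someone using fixed heads would try volumes at ×1 and ×1.81, then check against frozen material if the conclusion moved.

Here the neurons are firing during measurement. They are alive and have never been fixed, so there is no fixed size to convert, whatever explains the gap between those preparations. Applying the factor would simply inflate each volume by about 80%. Use V = πLD²/6 with no fixation correction.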